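Cells missing an entire protein can grow at 32 °C yet fail to divide at 39 °C, because heat creates a need for it. A geneticist who seeks the mutation only among amino acid substitutions in essential genes will discard the answer.

Likewise, mobile DNA elements sometimes take adjacent sequence with them. Accepting only passenger segments that match one genomic location loses real ones that also occur in sibling insertions. In each search, a common property has been mistaken for a necessary one.

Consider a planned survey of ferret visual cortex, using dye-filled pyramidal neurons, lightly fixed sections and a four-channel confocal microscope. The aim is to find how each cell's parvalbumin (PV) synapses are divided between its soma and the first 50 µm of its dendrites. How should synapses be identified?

Any obligatory marker distorts a proportion if its exceptions cluster on one side. Gephyrin, the conventional choice, would act like the essential-gene or single-match filter. In mouse barrel cortex it overlooks a fifth to a third of somatic PV synapses and around a tenth of dendritic ones. The ferret's somatic share might therefore read low, although this needs testing.

Define a synapse as a PV bouton containing VGAT and apposed to a GABA-A receptor punctum on the filled cell, using α1, or γ2 where subunit composition varies. Do not demand gephyrin or import the mouse figures as corrections. Identify a subset of synapses by electron microscopy, and determine how many the stain misses on somata and, separately, on dendrites.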